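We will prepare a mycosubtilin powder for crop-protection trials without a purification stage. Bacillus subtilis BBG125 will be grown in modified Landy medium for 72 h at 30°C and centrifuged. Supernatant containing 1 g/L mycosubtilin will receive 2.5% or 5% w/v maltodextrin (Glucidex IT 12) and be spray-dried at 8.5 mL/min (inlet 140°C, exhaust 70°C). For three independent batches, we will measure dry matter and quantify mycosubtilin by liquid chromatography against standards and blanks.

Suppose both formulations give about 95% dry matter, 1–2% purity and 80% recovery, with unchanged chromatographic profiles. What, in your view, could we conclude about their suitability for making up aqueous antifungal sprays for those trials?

Let's put the mass balance up first. Each litre brings 1 g of mycosubtilin, 25 or 50 g of maltodextrin and, roughly, 10–30 g of medium solids. A purity of 1–2% is therefore what we expect, and 80% recovery with unchanged profiles points to collection losses more than heat damage.

Now, does the assay represent the spray tank? Standards and extracts may contain organic solvent, whereas we will use water, in which pure mycosubtilin dissolves poorly. However, ours was already dispersed at 1 g/L in an aqueous supernatant and dried quickly within a soluble carrier. An illustrative 100 mg/L spray is ten times more dilute, so a large shortfall is unlikely. We can confirm this by assaying powder reconstituted in the actual spray water.

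Next, what differs between treatments besides mycosubtilin? That spray needs 5–10 g/L of powder, nearly all maltodextrin and spent medium. These can affect wetting or feed leaf microbes, and they will not cancel against a water control. They are unlikely to overwhelm an effective antifungal dose, but a matched carrier and medium control is the fair comparison.

That control would still lack any Bacillus spores that escape centrifugation and survive a 70°C exhaust. After removing roughly 99% or more and diluting tenfold, we would probably be well below usual biocontrol doses. We should nevertheless plate the powder, and filter the feed if the trial must exclude the live producer strain.

We can conclude that both formulations give dry powders containing chemically intact mycosubtilin, suitable for making up trial sprays without purification. We would dose by assayed content and favour 2.5% maltodextrin, since it gives the same recovery with less carrier. Antifungal activity is likely to be retained, while the degree of crop protection is for the trials to establish.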